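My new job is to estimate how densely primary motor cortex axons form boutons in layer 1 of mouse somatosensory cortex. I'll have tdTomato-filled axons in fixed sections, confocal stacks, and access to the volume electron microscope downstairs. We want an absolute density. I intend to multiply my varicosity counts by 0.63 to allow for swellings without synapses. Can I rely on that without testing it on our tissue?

No, I can't. My pathway, layer and imaging are the right ones for expecting about 63% of varicosities to be synaptic, so the factor will do for provisional planning. But it rests on a single mouse, and findings vary from lab to lab.

It also covers only half the problem. It discounts hollow thickenings and swellings that contain only mitochondria, while telling me nothing about synapses between swellings. I need p × N / (s × L), with N varicosities over length L, a synaptic fraction p, and a fraction s of presynaptic sites detected. Multiplying by 0.63 alone quietly sets s to 1. Keeping only large swellings wouldn't guarantee synapses either.

Since we want an absolute number, any change in p/s goes straight into my answer. I'll put DiD in the perfusion flush, register confocal and electron images on vessel branch points, and identify each axon by its path and varicosity pattern. Scoring the swellings gives p, and searching the shafts as well gives s. I'll reserve tissue from several mice and correct with our own two fractions, carrying their uncertainty through.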